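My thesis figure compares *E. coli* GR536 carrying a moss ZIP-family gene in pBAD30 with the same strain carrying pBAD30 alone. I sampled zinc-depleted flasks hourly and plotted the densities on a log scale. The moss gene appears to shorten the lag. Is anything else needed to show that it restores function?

An apparent lag can be lysis followed by regrowth, which hourly log plots hide. In GR536, empty pBAD30 promotes lysis through prophage ϕ80, so merely interrupting its cloning site can mimic restored function. Rerun with no-plasmid and inactivated-gene controls, measuring every six minutes. Check linear curves for setbacks under about OD600 0.25, and plaque-test supernatants taken there. If the vector is responsible, remove the host's resistance cassettes to reduce lysis and use the inactivated gene as your comparator. Confirm that it grows like the no-plasmid culture before crediting any low-zinc advantage.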